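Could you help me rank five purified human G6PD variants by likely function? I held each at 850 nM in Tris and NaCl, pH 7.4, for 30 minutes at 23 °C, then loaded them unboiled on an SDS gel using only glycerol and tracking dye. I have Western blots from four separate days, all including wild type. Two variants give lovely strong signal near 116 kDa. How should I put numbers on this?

Those two could be your worst. Working G6PD runs as roughly 70% monomer here, whereas impaired structural NADP+ binding leaves a persistent, slower dimer with little activity. Ranking by total dimer would reward that defect.

Measure the monomer and each of the three dimer bands individually, subtract background, and divide each by their combined signal. Flag any variant with more top dimer and less monomer than wild type, provisionally ranking it lower. Experience differs between labs, so check that reading with activity assays and size-exclusion chromatography.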